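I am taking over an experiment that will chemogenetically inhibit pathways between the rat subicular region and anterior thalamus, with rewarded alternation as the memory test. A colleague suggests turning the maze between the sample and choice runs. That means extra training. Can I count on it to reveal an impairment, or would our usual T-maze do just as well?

I should include rotation from the start. With these pathways inhibited, rats show no clear loss on a stationary maze and are impaired on a rotated one. For this species, circuit and technique, I have good grounds to rely on it, though I would want a side-by-side check for mice or lesions.

After each sample, I will turn the maze 90° or 180° unpredictably, release from the same place in the room, and reward the room location opposite the sample. I will pretrain and test both versions with matching delay and handling.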